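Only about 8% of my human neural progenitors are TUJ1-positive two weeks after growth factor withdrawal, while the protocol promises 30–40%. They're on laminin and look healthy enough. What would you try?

My best bet is that the cells haven't left the cell cycle, since dense progenitors can sustain themselves after withdrawal. Stain a spare well for Ki67, SOX2 and GFAP, and check your TUJ1 staining on known neurons if you have some.

If most are still SOX2-positive and many are cycling, rinse thoroughly at withdrawal, check that no supplement contains FGF2 or EGF, and compare seeding at 25,000, 50,000 and 100,000 cells per square centimetre. Adding 10 micromolar DAPT for the first week is the most reliable push, because blocking Notch drives neuronal differentiation, though it could mask a treatment's effect on fate.

If GFAP is abundant and Ki67 low, the culture has probably become gliogenic with passaging. Thaw an earlier vial and leave out any serum, LIF or CNTF.

Neurons may also be forming and then dying or washing off, which would show as more TUJ1 cells at day seven than fourteen. Coat with polyornithine beneath the laminin, change half the medium gently every two to three days, and add BDNF at 20 ng/ml.

Next time, I'd compare early and current passages with and without DAPT, fixing at one, two and four weeks, since some lines are simply slower. If early cells stay near 8% even with DAPT, get a fresh batch or the protocol's original line.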